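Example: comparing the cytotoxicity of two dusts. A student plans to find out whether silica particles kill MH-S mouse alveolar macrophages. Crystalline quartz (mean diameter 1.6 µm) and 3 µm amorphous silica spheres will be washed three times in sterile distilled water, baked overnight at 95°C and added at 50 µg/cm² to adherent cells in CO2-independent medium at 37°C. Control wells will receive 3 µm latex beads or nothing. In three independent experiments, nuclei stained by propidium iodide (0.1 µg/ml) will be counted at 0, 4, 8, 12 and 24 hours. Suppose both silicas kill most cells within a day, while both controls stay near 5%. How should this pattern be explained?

Both forms of silica are directly toxic to these macrophages, so killing does not require crystallinity. The cells engulf the particles, whose reactive surfaces damage phagolysosomal membranes, releasing enzymes that trigger death. Survival with latex shows that swallowing similarly sized particles is not enough, and the untreated wells show that the culture conditions are tolerated.

Could something soluble be responsible instead? It would have to survive three washes on two different materials and remain lethal after dilution, or form in the medium within hours. Washing removes readily soluble residues, and silica dissolves only slowly, yielding silicic acid that is essentially harmless at these levels. The particles themselves explain the deaths.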